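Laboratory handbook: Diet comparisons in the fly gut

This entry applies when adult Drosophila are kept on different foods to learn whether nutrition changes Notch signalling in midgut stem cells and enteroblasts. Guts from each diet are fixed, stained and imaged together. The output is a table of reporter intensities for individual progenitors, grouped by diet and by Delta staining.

Most people reach for Su(H)GBE-lacZ, but it misses stem cells' low baseline activity, hiding any dietary decrease.

1. Choose E(spl)mβ-lacZ, because it shows faint stem cells alongside much brighter enteroblasts.
2. Distinguish progenitors by Delta, because both types express this reporter.
3. Subtract the matching reporter-free median from each cell's mean, because background matters for faint signals.
4. Confirm that adult-restricted Notch RNAi abolishes stem cell staining, because brightness alone cannot establish Notch dependence.
5. Interpret dietary differences qualitatively against these controls, because linearity is unproven.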